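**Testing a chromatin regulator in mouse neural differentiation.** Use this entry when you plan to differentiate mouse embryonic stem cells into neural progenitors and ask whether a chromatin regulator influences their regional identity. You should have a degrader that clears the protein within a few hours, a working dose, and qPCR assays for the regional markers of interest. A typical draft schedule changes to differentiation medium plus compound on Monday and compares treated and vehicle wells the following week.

1. **Set up three arms: vehicle, degrader from 24 hours before the medium change, and degrader from the change itself.** In human stem cell neural induction, a fast degrader can miss a fate effect when it is first given with the cue. Whether your mouse cells behave this way is what the extra arm tells you.
2. **Freeze RNA and lysate at the medium change.** You will need these to see what state the cells started in.
3. **Renew compound at every feed, and harvest all arms together.** The treated arms then differ only in when dosing began.
4. **If the early arm responds better, keep pretreatment.** Also assay the frozen RNA for early neural transcripts, since normal Oct4 and Nanog cannot rule out priming.
5. **If both arms respond equally, drop pretreatment for these markers.** It adds nothing to that readout.
6. **If neither responds, blot for the target.** A negative is interpretable only if the protein was lost.
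7. **If you have cells for only one treated arm, cover the transition.** Start a day early and dose throughout differentiation.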